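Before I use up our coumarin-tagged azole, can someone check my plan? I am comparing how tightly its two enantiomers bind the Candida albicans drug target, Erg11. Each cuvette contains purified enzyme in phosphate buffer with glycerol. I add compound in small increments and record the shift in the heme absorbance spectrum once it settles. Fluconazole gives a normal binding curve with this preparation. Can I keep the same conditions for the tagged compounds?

Reusing an established buffer protocol is the usual choice, and its weakness with these probes appears when they must accumulate in living yeast. Cells held in PBS can remain unstained whether or not glucose is present, so microscopy calls for loading during growth in rich medium. Prolonged treatment can also inflate the cellular signal, probably through membrane damage.

Your cuvettes contain purified enzyme. The compound reaches its target directly, with no cell that has to grow and no permeability barrier to damage. Keep your buffer. Broth would only add optical background.

Titrate each enantiomer as you did fluconazole, keeping the solvent concentration low and matched. Add equal amounts of compound to an enzyme-free reference, because coumarins can absorb near the heme band. Plot the peak-to-trough change in the difference spectrum against concentration and fit a binding curve. Use the quadratic tight-binding equation if the dissociation constant is near or below the enzyme concentration, and report only an upper limit if it is far below. That gives you the affinity comparison you want.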